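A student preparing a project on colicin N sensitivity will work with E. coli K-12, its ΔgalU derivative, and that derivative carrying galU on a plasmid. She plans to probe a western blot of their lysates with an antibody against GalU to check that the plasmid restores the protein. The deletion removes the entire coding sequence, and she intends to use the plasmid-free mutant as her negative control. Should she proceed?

She should keep ΔgalU as the negative control.

Question 1. When would that strain mislead her?

It would mislead as a receptor-free control in short colicin N efflux assays, where it responds almost like wild type although the transferase mutants ΔwaaG and ΔwaaF do not respond.

Question 2. Why is this case different?

Her antibody detects the deleted gene's own product. That protein is absent whatever sugars remain on the cell surface.

Question 3. What should she do?

She should load equal amounts of the three lysates and look for a GalU-sized band present in the parent and plasmid lanes but absent from the mutant.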